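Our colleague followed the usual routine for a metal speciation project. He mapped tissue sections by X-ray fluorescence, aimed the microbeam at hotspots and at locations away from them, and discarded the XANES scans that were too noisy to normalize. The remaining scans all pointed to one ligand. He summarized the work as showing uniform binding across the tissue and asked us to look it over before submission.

The discarded scans may have been his only view of dilute tissue. Those that survived had enough metal to give a clear signal, so he may simply have compared high loading with moderate loading. These can look alike even when another ligand holds most of the tissue's metal.

Our main request is that he compare the hotspots with bulk XANES from matched tissue. It should be frozen or intact, since fresh grinding can bring metal into contact with new ligands. He should use the same standards and calibration throughout, see whether mixing his point spectra reproduces the bulk, and draw tissue-wide conclusions from the bulk fit.

He should also find his points on the map's histogram, allowing for thickness, and calculate what share of the net counts lies in their intensity range. A large share, or a match to bulk, would be reassuring. How often this bias changes the answer is poorly established, and a mismatch could partly reflect preparation. Meanwhile, "uniform binding" should give way to a statement about the measured locations and their loading, with whole-tissue speciation marked as not determined.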